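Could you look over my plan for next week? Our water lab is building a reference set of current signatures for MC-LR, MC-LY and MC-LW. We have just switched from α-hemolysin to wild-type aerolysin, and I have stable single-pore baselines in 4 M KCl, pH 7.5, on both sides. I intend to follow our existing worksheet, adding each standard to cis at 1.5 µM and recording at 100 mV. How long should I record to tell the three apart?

Carrying over α-hemolysin concentrations is the usual starting point, but it will overload aerolysin. This pore captures microcystins efficiently and can retain them for hundreds of milliseconds. In excess, they produce two-level blockades that often never clear, so longer recordings will not rescue your signatures.

1. Use 50 nM MC-LR and no more than 25 nM MC-LY or MC-LW. Even 50 nM can be too much for the latter two.
2. Record all three at 160 mV, because MC-LY and MC-LW leave too slowly at 100 mV.
3. Check that each event has one level and returns to baseline. If events step or stick, dilute further. If they are clean but infrequent, keep recording.
4. Gather over 500 events per congener across at least three pores, allowing dwells up to 10 seconds.
5. Calculate 100 × (I₀ − I)/I₀ from the open current I₀ and blocked current I, and compare Gaussian peak positions.

These concentrations rest on limited evidence, so confirm them with a short dilution series.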